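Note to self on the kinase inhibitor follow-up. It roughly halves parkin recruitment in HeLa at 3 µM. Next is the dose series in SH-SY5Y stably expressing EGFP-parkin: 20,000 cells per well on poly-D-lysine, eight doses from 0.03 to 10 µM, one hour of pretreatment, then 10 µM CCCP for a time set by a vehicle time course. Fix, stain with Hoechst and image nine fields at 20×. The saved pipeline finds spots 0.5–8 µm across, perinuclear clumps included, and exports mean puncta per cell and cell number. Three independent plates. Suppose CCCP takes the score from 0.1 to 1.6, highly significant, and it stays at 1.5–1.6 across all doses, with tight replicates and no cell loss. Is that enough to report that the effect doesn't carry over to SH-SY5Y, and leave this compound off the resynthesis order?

Before we trust a flat curve, we should ask whether the assay could have shown a halving. The rise from 0.1 to 1.6 tells us CCCP worked, tight replicates argue against noise, and stable cell numbers argue against losing the affected cells. We also reach more than three times the dose that worked in HeLa. Poorer uptake in SH-SY5Y is possible, but that would still be a real failure to carry over under these conditions.

Now let's picture a cell scoring 1.6. It contains many mitochondria, yet we detect only one or two objects. Depolarized, parkin-coated mitochondria tend to gather beside the nucleus, and our pipeline accepts a clump 8 µm wide, much of an SH-SY5Y cell body, as one spot. If that clump held half as much parkin, it could still clear the threshold and count as one. Partial inhibition might even leave several smaller clusters and push the count up.

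Could the low mean instead come from a minority of cells with many separate puncta? It could, and the count might then be sensitive, but the exported mean cannot tell us which we have. Nor does choosing the time from a vehicle course settle it, since the count may level off while parkin is still accumulating. Our significant CCCP response shows that we can distinguish recruitment from none, whereas the conclusion requires us to distinguish full recruitment from half.

The existing images can address this. We can measure the fraction of each cell's EGFP signal that lies in puncta, first across the vehicle time course to confirm that it resolves partial recruitment, then in vehicle against 3 and 10 µM. If that measure is also flat, with an interval excluding anything near a halving, we have a defensible negative.

I am confident that the count alone is not enough, although the compound may yet prove inactive. We hold the report and keep it on the resynthesis list until that intensity reanalysis is done.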